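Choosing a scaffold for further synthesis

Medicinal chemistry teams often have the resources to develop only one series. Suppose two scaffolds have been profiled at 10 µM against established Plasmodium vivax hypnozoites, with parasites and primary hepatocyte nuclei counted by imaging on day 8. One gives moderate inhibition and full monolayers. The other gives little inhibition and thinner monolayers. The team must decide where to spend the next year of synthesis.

Ranking by these inhibition values could eliminate the more potent scaffold. Hypnozoites disappear from images through clearance, which seems to need healthy host cells. At toxic doses, damaged parasites can linger, so even a compound that is selective at nanomolar concentrations may appear inactive. Postpone the choice and retest every analogue causing about 20% or more nuclei loss at 1 and 0.1 µM, regardless of its parasite count. Then compare full titrations of both series, crediting only reproducible inhibition at doses that spare nuclei. The toxic series may still fail, but this single dose cannot decide that.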